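In monkey orbitofrontal recordings during choice, maximising adjusted mutual information (AMI) between response clusters and candidate variables selects about half as many variables as regression, once two-cluster solutions are excluded. It also names different ones, although the methods agree when given regression's count. Your best bet is to report the best subset at every size and let prior evidence or regression guide the count.

This isn't a like-for-like comparison, because the methods differ in pooling, stopping rules and possibly time window, and the true count is unknown. Correlated variables, variation between sessions or AMI's penalty on extra variables may hide real clusters. Alternatively, fewer variables may really dominate the window being clustered.

If your conclusion depends on the count, plant known variables in simulated responses matching your trial types, correlations, noise and session variability, then run both methods on them. If AMI undercounts, try regression's count first; if AMI recovers the count, take a low real peak seriously and compare both methods within one window.

The gap holds for rhesus macaques choosing between juices, with clustering just after juice delivery. The best cluster count varies with the window, so expect no particular number, and check before relying on either count in other tasks, areas or species. AMI remains useful for ranking subsets of equal size.

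The following procedure is workable.

1. Average each task-related response by trial type within one window. Pool only sessions with identical trial types and similar relative values, splitting bimodal groups and removing outliers.
2. Centre responses and candidate variables, and scale them to unit length. If encoding can have either sign, add each response's mirror image, which usually gives two clusters per variable.
3. Run spherical k-means across cluster counts to obtain partitions U. Confirm that clusters exist by comparing silhouettes with those of responses shuffled within pool and trial type.
4. For every candidate subset, assign responses to the nearest signed variable by cosine similarity to obtain V. Record any variables forced to enter together, since this limits which subsets compete.
5. Compute AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] its chance expectation and H entropy. Average across pools, weighting by size.
6. Inspect the whole grid of cluster and variable counts, and jackknife over pools to assess stability. If you mirrored responses, ignore two-cluster peaks, which are likely a mirroring artefact.
7. Run regression on the same responses, adding variables while each explains at least another 5% of responses.

By default, take a working count from prior evidence or regression, use AMI to choose the variables, and report the best subset at every size alongside the peak.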